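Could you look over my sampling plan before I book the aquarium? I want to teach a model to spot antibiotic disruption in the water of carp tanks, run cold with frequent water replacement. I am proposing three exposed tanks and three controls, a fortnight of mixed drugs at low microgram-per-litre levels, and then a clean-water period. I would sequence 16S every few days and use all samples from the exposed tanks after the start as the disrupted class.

I would change the class definition first. The shift you want can take the whole fortnight to become clear at low doses, and one clean week leaves the water difficult to distinguish from controls. Much of your disrupted class could look normal, which may teach the model to flag healthy tanks.

Trade some dates for tanks. With three per group, a whole-tank permutation test cannot give p below 0.1, so use at least four. Sample baseline, the last exposure day and a week later, adding the midpoint if you need early warning.

On each date, equalise read depth and ask whether exposed tanks are further from controls, by Bray–Curtis distance, than controls are from each other. Look also for affected taxa that remain scarce.

Using training tanks alone, try calling washout water "recovering" if either sign persists and "no detectable disturbance" if neither does. Mark early samples uncertain, and keep dosing history in its own column. Fit your first model with only confirmed last-day samples as positives.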